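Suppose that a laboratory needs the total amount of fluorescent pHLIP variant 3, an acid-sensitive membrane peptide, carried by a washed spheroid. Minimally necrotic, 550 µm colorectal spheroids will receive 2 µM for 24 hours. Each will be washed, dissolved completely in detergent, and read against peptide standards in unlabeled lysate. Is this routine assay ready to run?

The plan exposes thick tissue to a binding probe for a long time. In such cases, signal may collect where the probe is best kept, even if little arrives there at any moment. This misleads anyone who infers position from brightness, or takes the surface as representative.

The effect is to be expected here. These conditions give a moderate, nonspecific rim, a trough at about 50-100 µm and a much brighter core, probably because peptide inserted under acidic conditions stays put.

The question, however, concerns a sum. Dissolving the whole spheroid pools every layer, and a molecule from the center counts the same as one from the edge. No arrangement of the label can change that total. The assay is ready: read the lysates, convert to concentration with the standards, and multiply by lysate volume.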